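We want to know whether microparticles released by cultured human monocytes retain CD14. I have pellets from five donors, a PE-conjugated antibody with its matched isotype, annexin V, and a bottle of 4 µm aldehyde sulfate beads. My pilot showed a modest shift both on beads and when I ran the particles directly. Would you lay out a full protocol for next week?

Build the experiment around microparticles from CD14-negative cells. Antibodies can adhere to particles that lack their antigen, and an isotype need not adhere equally. Particle-free tubes miss this background, and it can recur in every donor.

1. Confirm that two or more cell types, such as T and B cell lines, lack CD14. Make several independent particle preparations from them and from your monocytes, all identically and in serum-free medium. Add platelet microparticles with anti-CD41 as a positive control.

2. Filter and titrate the antibody. Stain equal amounts of test and negative particles, holding clone, fluorochrome and concentration constant.

3. Block particle-free beads with glycine plus 5% BSA and test every antibody on them, since labs disagree about how well blocking works. If they are clean, you can stain after coupling.

4. If background persists, try staining first. Incubate about 15 µg of particle protein in 100 µl with antibody for 15 minutes, then wash at 20,000 × g for one hour. Resuspend in 1 ml, add 1 µl of beads, leave overnight at 4°C, and wash at 300 × g. Treat antibody alone identically. Ultracentrifugation can retain antibody aggregates, and whether this slower spin does so is unsettled. Neither order is proven superior, and both need the negative particles.

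5. In direct runs, assess annexin V-positive and annexin V-negative events separately. Lysis with 0.05% Triton distinguishes vesicles from protein complexes but cannot validate the antibody.

6. Compute specific signal = monocyte particle fluorescence − negative particle fluorescence. Call CD14 detected only when this consistently exceeds the variation among negative preparations. If the shifts match, report no specific staining. Verify weak or important findings by immunogold electron microscopy.

A negative result leaves room for CD14 on small or dim vesicles, exosomes, or particles from activated cells. The microparticle evidence behind this approach comes from one laboratory and few markers, so measure each antibody's background yourself.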